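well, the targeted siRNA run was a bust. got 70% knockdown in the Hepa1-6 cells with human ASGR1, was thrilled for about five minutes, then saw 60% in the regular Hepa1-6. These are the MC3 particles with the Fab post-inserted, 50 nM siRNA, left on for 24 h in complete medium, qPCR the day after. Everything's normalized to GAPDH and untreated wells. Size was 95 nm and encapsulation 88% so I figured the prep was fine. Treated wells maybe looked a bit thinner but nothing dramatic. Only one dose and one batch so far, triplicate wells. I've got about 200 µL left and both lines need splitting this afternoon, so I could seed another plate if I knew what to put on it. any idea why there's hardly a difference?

My bet is ApoE. MC3 particles pick it up from serum and enter liver-derived cells through LDL receptors, with or without a Fab. At 50 nM for 24 hours, that route probably gives near-maximal knockdown and hides any targeting advantage. Less likely, your Fab also recognizes mouse ASGR1, if your Hepa1-6 express it.

Seed both lines today and try 50, 10, 2, 0.4, 0.08 and 0.016 nM in triplicate. Wash after four hours and harvest at 48 hours as before. Compare IC50s, looking for a shift between lines. At 100 µL per well, this needs under 40 pmol of siRNA, so check that against your stock.

At 2 nM, add wells of both lines preblocked for an hour with about 1 µM free Fab or parent antibody, left in during dosing. Lost knockdown in the human ASGR1 line would show targeting. A loss in the regular cells suggests delivery through mouse ASGR1, so follow that up by staining them with your Fab. Include particles without Fab and with control siRNA if you have them. Check viability and raw GAPDH Cts too, since thinner wells could mean toxicity is skewing both results.

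If there's room, repeat two low doses without serum. A gap appearing only there points to serum-driven uptake, which a more persistent PEG lipid such as DSG-PEG can reduce in the next batch. If nothing separates, check surface ASGR1 by flow, then Fab incorporation and binding, because size and encapsulation tell you neither.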